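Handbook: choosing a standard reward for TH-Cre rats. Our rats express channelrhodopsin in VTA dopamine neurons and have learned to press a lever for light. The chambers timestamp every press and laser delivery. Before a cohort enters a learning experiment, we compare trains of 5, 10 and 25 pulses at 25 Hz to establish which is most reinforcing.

Compare trains with a lockout after each one, starting at 1 s from train offset.

1. Stabilize pressing with immediate re-arming, but do not rank trains on it. Unequal rewards can all drive top pressing speed.
2. Remove training cues, because they can support pressing themselves.
3. Test one train per session in 10-minute blocks with lockouts of 0, 1, 3, 10 and 0 s. Final recovery argues against fatigue.
4. Log unrewarded presses during trains and lockouts separately, so pressing during stimulation cannot pass for stronger reinforcement.
5. Use each block's last five minutes, when rates have adjusted. Square-root the press counts and test the within-subject train-by-lockout interaction.
6. Lengthen the wait if all trains stay near baseline, and shorten it if all collapse. Labs differ: 3 s can suppress mice, while gradually trained rats can tolerate 20 s.
7. Also pilot random ratios of 5–10 presses per reward. Ratios can collapse responding, but these can separate 50 from 20 Hz in rats. Check whether they separate durations too.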